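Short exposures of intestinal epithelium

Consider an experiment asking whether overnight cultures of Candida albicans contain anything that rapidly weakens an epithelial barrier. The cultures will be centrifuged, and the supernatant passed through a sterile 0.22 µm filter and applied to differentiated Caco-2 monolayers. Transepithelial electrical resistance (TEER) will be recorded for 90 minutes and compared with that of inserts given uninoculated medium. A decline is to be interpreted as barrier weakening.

The important detail is the filter, which keeps yeast cells from reaching the epithelium. When live yeast sit on Caco-2 monolayers, TEER increases for about six hours, even if a heavy C. albicans inoculum is opening the junctions. Such experiments need prolonged tracer measurements together with junction staining or blots. In a 90-minute treatment with sterile-filtered C. albicans supernatant, however, TEER falls as ZO-1 is disrupted. The proposed measurement is therefore appropriate, and the ordinary procedure applies.

Begin by measuring a cell-free insert in the assay medium. Subtract this blank from the resistance of each monolayer and multiply by the membrane area to obtain TEER in Ω·cm². Retain the monolayers that meet the laboratory's usual acceptance value, and distribute them so that the groups start at similar levels.

Next, pass the uninoculated control medium through the same type of filter. Match its pH to that of the supernatant and warm both to 37 °C, because resistance is sensitive to temperature. Record a baseline for every insert, then gently replace the apical fluid with equal volumes of supernatant or control medium. Handling the groups identically allows any disturbance from the fluid change to appear in the controls as well.

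Take readings at regular intervals, such as every 15 minutes, until 90 minutes have elapsed. Keep the electrode position consistent, rinse it between groups, and limit the time the plate spends cooling on the bench. Express each result as 100 × TEER(t) / TEER(0), and repeat the experiment with independently prepared supernatants.

Finally, compare the groups at matching times. If resistance falls reproducibly further with supernatant than with control medium, conclude that the supernatant weakens the barrier.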